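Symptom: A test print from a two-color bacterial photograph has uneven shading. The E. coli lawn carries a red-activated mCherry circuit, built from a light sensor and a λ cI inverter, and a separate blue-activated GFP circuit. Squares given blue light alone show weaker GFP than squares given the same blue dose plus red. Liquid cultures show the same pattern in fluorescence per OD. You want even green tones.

The usual response is to check for stray light and then blame ribosome competition. Competition predicts the wrong direction, because making mCherry should dim GFP. Look instead at the squares without red. There the inverter makes the most cI, which can lower expression even from a circuit with no designed cI target.

1. Write down the expected cI level for each square: high without red and low with red. Check whether weak GFP follows high cI.
2. In liquid culture, read both reporters over a grid of red and blue intensities, including zero.
3. At a fixed blue dose that permits expression, divide background-corrected GFP per OD with red by that without red. Above one suggests repressor-associated suppression, and below one suggests burden.
4. Repeat with the same red sensor lacking the inverter. If GFP stops depending on red, the inverter is implicated. This version responds to light in reverse and may make severalfold less mCherry, so it does not match burden.

The evidence for this effect is narrow, so measure its size in your strain. If it is confirmed, test an inverter-free red circuit for printing and reverse the red mask.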